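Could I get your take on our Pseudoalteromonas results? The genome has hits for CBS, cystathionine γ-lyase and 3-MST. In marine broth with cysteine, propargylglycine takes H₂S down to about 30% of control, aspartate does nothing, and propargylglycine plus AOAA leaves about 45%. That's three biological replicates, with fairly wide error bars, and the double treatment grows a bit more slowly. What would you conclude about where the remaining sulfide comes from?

I'd conclude that about 70% of the sulfide depends on something sensitive to propargylglycine, plausibly cystathionine γ-lyase, and that the source of the rest is still unidentified. Propargylglycine also hits related enzymes, so even that assignment is provisional.

I wouldn't interpret 45% versus 30% with three noisy replicates and unequal growth. AOAA gave no detectable further inhibition, which offers no support for CBS. Check that hit's annotation, since bacterial CBS hits are often the cysteine synthases CysK or CysM. These consume sulfide, so inhibiting them with AOAA could raise H₂S. It's tempting to credit 3-MST, but AOAA should also inhibit the aminotransferase that supplies its substrate. Aspartate only competes at that same upstream step and may simply be consumed, so its failure doesn't exclude 3-MST either.

The likelier explanations for the remainder are incomplete inhibition, chemical breakdown of cysteine in the iron-containing broth, or another enzyme such as a cysteine desulfidase. First run sterile broth with cysteine, with and without inhibitors, to see how much is background. Then titrate propargylglycine from about 0.1 to 5 mM on washed cells at equal density in buffered artificial seawater, preincubating for 30 minutes before adding 1 mM cysteine for an hour. This removes the growth difference and most of the iron, which also traps sulfide. Include 50 µM AOAA alone and with propargylglycine. A reproducible rise would suggest blocked consumption, though confirming CysK's role in your strain needs a mutant.

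If a plateau remains above background with propargylglycine, you have evidence for a second route. Lysate activity on 3-mercaptopyruvate, against a boiled control, would show that 3-MST is active, but proving its contribution needs a deletion.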